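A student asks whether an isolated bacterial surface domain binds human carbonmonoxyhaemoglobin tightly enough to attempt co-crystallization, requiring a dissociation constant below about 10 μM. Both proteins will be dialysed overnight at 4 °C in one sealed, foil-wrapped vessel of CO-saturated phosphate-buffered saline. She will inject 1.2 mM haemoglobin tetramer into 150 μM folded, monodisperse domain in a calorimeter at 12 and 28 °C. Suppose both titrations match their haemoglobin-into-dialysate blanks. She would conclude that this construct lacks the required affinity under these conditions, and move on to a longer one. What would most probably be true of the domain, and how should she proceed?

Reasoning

Would enough complex form to be seen? With 150 μM domain and a dissociation constant of 10 μM, the cell concentration is fifteen times that constant. Most of the early injected haemoglobin should bind. A normal run passes one tetramer per domain, so the heats should also fall towards saturation. Several sites per tetramer would only bring that forward.

Could binding give no heat? At one temperature, yes, because the enthalpy can cross zero. But protein interfaces usually have an appreciable heat capacity change. Over sixteen degrees, I'd expect the enthalpy to shift by a few kilocalories per mole. Silence at both temperatures is unlikely. Phosphate also has a small ionization heat, so the buffer is unlikely to cancel the signal.

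Could the blank hide it? Shared dialysis removes most buffer mismatch. Some haemoglobin splits into dimers on dilution, but that happens in the blank too. Binding at these concentrations should add a visible signal. A domain that bound dimers tightly would pull that equilibrium along and should still register.

Does the intended protein reach the cell? Both partners stay inside suitable dialysis membranes. The sealed, CO-saturated vessel maintains the ligand and limits oxidation, and the foil prevents photolysis. CO is held tightly enough to survive ordinary loading, and the calorimeter cell is dark. The domain is folded and monodisperse, so major loss to aggregation seems unlikely.

What might the result leave open? The domain could prefer methaemoglobin or need a neighbouring domain to bind well. Neither contradicts her conclusion, which concerns this construct under these conditions.

Most probably the domain binds carbonmonoxyhaemoglobin more weakly than her cutoff, or not at all. I'm fairly sure the negative would be real. She should move on to the longer construct as planned.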